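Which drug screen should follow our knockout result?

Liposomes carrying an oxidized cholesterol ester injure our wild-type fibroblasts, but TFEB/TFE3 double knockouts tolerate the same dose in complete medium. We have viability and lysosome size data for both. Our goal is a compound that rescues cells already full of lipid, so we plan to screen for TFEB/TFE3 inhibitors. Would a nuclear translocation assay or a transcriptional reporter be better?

Accepted answer: Before building either, find out whether your knockouts contain the lipid. Even in complete medium, these cells can take up less dextran and acquire no measurable cholesterol from liposomes. If that explains their survival, an inhibitor might do nothing for cells that are already loaded. The literature is mixed, so measure it yourself.

Treat both lines across doses and times, with early samples and higher knockout doses. Wash and assay total cholesterol, then calculate load = treated − matched vehicle, each per milligram of protein. Verify that labeled cargo reaches lysosomes and that the vehicle is tolerated.

Next, dose each line to reach the same loads, holding time constant and retaining your original dose for comparison. Measure load again and fit injury = genotype + load + genotype × load across the overlap.

Protection at equal load supports screening, using whichever readout the lipid actually activates in wild type. Protection that vanishes suggests a delivery effect. If you cannot get overlap, load first and then deplete the factors acutely, which also mirrors your intended treatment.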